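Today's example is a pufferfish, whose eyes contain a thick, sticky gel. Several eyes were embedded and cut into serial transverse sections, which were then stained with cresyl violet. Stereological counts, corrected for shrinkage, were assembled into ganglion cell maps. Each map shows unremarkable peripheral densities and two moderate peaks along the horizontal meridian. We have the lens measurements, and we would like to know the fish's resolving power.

When would such a map worry us? In a whole-mount, dye enters through the retinal surface, so vitreous left over the meridian can hide cells and make a continuous streak look interrupted. But these eyes were sectioned before staining. The dye met the cells at the cut face, with no blanket of gel in its way. That cause of undercounting is absent, and we can read the recurring peaks as anatomy.

Let us go straight to the calculation. Focal length f is about 2.55 lens radii, measured in millimetres. The angle covered by a millimetre of retina is arctan(1/f), expressed in degrees. Take the square root of the highest density, in cells per square millimetre, to get cells per millimetre. Divide by that angle to get cells per degree, and then by two, since resolving one cycle takes two cells.

You now have acuity in cycles per degree. Present it as an anatomical estimate, together with the two-peaked map, and specify whether your counts include displaced amacrine cells.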